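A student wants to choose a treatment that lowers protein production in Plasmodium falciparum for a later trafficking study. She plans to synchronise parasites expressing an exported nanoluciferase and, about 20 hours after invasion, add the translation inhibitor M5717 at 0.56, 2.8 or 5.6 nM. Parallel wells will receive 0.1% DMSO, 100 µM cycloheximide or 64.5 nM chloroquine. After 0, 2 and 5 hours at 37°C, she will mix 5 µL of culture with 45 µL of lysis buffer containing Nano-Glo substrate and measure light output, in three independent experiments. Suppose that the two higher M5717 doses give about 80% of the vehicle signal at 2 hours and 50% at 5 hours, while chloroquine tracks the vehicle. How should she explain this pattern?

M5717 inhibits the parasite's elongation factor 2, so it should stop new nanoluciferase from being made while leaving existing enzyme active. Because whole culture is lysed, the signal includes both exported and unexported reporter. Vehicle-treated trophozoites keep adding to this pool, so blocked parasites fall progressively behind. For example, a constant treated signal would be 50% of a vehicle signal that had doubled.

Could drug carried into the assay simply be dimming the enzyme? After the tenfold dilution, at most 0.56 nM remains, so a compound selected against an unrelated target would have to be an extraordinarily potent luciferase inhibitor. Carryover is also the same at every sampling time, so it would dim the signal from the outset and would not produce a gap that widens over hours. It does not explain this pattern.

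Chloroquine acts on haem detoxification, and its agreement with vehicle shows that brief antimalarial exposure does not automatically lower the signal. Cycloheximide provides the benchmark for essentially complete translation arrest. The similar results at 2.8 and 5.6 nM suggest that the effect is near its maximum at these doses.

She should conclude that M5717 inhibits synthesis of new reporter, leaving treated cultures with about half as much as controls by 5 hours. Treatment with 2.8 nM for 5 hours is a sensible choice for her trafficking study.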